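Blood flowing over collagen builds smaller clots when the peptide GsMTx-4 is added. The peptide blocks force-sensitive channels, but also inhibits P2X1, an ATP receptor that promotes clotting, so the shrinkage can overstate the channels' role. The remedy is to block P2X1 in both groups. In general, a drug with two targets is best read where one is already silent.

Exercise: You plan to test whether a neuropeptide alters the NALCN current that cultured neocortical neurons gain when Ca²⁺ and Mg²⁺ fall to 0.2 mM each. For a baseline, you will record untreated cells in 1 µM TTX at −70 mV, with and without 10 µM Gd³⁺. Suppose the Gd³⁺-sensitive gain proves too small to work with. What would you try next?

Solution: Like clot volume, membrane current pools several contributions, and the blocker may remove more than one. The counterpart of P2X1 is probably a voltage-dependent outward current, recruited by low divalents and sensitive to Gd³⁺. P2X1 adds to the intended signal, whereas this current subtracts from it, so you might abandon a usable NALCN response.

Nobody has identified the outward current, so quiet it with voltage instead of a second drug. Record steps from −100 to −50 mV without leak subtraction, and find the Gd³⁺-sensitive gain at each. If gain divided by voltage settles to a constant near −100 mV, take 0.7 times the gain there as your resting baseline. Otherwise, try more negative steps and leave the value unresolved. Label any scaled baseline as approximate and possibly too low, because it assumes fixed conductance, and NALCN in cell lines can lose conductance when hyperpolarized.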